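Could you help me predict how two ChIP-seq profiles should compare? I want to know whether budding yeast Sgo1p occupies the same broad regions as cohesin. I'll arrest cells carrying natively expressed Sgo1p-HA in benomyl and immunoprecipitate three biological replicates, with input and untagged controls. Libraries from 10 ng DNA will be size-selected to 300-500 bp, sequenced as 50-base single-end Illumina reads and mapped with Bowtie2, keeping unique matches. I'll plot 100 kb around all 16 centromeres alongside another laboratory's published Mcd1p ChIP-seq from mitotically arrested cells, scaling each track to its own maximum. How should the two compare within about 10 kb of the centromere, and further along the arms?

Cohesin loads heavily at yeast centromeres and accumulates at flanking sites, with further peaks between convergent genes along the arms. Sgo1p recruitment depends on H2A phosphorylation by kinetochore-associated Bub1, which concentrates it around centromeres. Benomyl removes spindle tension, so Sgo1p should remain strongly bound there.

Could using another laboratory's map distort the comparison? Strain and library differences can alter peak heights and shift apparent edges by a few hundred bases, but you are comparing domains spanning kilobases. Cohesin positions largely follow centromeres and gene orientation, which laboratory strains share, and both samples are mitotic. The broad pattern should therefore hold, with your scaling allowing a comparison of shapes.

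Within about 10 kb of the centromeres, expect substantial overlap, with both proteins enriched at the centromere and nearby pericentromeric sites, though their relative peak heights may differ. Further out, the tracks should diverge across all 16 chromosomes, with Sgo1p falling towards background while Mcd1p continues as a series of distinct arm peaks.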